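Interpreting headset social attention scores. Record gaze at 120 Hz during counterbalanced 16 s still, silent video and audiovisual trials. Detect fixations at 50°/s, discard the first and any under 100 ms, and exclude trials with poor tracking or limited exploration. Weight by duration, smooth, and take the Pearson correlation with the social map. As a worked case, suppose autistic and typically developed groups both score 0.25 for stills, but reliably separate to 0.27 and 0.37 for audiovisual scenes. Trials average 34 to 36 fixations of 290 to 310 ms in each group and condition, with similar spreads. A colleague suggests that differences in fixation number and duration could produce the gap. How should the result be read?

A duration-weighted fixation map describes how looking time is distributed across a scene. Pearson correlation compares the shape of that distribution with the social map and ignores its overall scale, so making every fixation longer by the same factor leaves the score unchanged. Fixation number can matter through sampling. A map built from a handful of fixations is patchy and tends to correlate less well with a broad target than one built from many. Very uneven durations have a similar effect, because a few long fixations dominate the map.

For this to explain the gap, the autistic group would need substantially fewer or more unevenly weighted fixations, specifically in audiovisual trials. Instead, both groups average 34 to 36 fixations of 290 to 310 ms in every condition, with similar spreads, giving roughly 10 to 11 s of fixation time per trial. Even where sampling noise dominates, the correlation grows only roughly with the square root of the number of fixations. Going from 34 to 36 would raise it by about 3%, or around 0.01, against an observed gap of 0.10. Reaching 0.37 from 0.27 by that route would take nearly twice as many fixations, or more. The colleague's suggestion therefore cannot account for the result.

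The scores should be read as a difference in where the groups direct their looking time. With stills, their gaze follows social content equally closely. With motion and sound, the score rises by 0.12 in the typically developed group and by only 0.02 in the autistic group. Audiovisual scenes draw typically developed viewers more strongly towards social regions, while autistic viewers' social attention stays near its level for stills.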